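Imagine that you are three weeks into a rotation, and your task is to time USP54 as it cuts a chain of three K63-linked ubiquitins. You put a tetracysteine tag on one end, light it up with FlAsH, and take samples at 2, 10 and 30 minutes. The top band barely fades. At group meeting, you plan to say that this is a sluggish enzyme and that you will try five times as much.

Hold that conclusion, because FlAsH itself holds USP54 back. It binds thiols, and this enzyme has a catalytic cysteine and three zinc sites, although that explanation is unproven. Five times the enzyme buys you a prettier gel with the artifact still inside it.

So what do you do? You give the proximal ubiquitin exactly one C-terminal cysteine, build the chain again, and label it with TAMRA–maleimide. Then you race it against unlabeled chains, under the same conditions, and let Coomassie show whether they tie. Remember the order: choose the label, check the label, and then optimize the enzyme.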